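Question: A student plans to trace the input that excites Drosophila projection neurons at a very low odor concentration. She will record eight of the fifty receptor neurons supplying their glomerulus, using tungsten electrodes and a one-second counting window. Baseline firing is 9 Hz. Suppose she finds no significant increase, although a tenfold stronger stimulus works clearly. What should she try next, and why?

Model answer: She is inspecting inputs individually, although their target receives them collectively. Summation favors whatever the inputs have in common over their separate noise, so a convincing total can consist of unconvincing parts.

Poisson firing here gives a standard deviation of 3 Hz. A 1 Hz increase yields d′ of 0.33 in one neuron, but up to 2.4 in fifty. She could wrongly exclude the correct receptor class.

She should treat her null as an upper bound and image GCaMP6f in those neurons' terminals. This can uncover responses that electrodes miss, probably by pooling axons, though how widely it does so is unknown. She should measure all the labeled terminals as one region, average repeats within each of about seven flies, and demand a concentration-dependent signal above solvent. If she then applies a treatment, she must compare imaging with spike dose-response curves before inferring altered receptor sensitivity, because the two readouts can disagree.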